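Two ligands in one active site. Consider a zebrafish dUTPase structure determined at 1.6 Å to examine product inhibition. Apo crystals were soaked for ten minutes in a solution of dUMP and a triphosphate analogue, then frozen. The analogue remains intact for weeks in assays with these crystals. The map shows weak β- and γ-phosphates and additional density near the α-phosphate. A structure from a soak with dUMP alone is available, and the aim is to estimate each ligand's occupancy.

Use the dUMP-soaked structure as the product reference and refine an ordinary two-ligand model.

A different reference is needed when an analogue is hydrolysed inside the crystal. Product formed there can preserve its post-inversion pose, even without ordered metal or leaving group, while added product may relax and leave a peak unexplained. In that circumstance, one ages the same analogue co-crystals to completion and builds the product from them. Here the analogue survives for weeks and the soak lasted minutes. The dUMP entered from solution in both structures, so the existing reference represents the right state, and ageing would add nothing.

Superpose the proteins, transfer the dUMP coordinates and check them against an omit map. Assign the analogue occupancy q, estimated from its β- and γ-phosphates, which dUMP does not contribute. If the shared nucleoside density indicates a fully occupied site, assign dUMP 1 − q. Keep both α-phosphates tetrahedral and refine the grouped occupancies. Finally, confirm that the difference map is clear and that ligand B-factors resemble those of neighbouring atoms.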